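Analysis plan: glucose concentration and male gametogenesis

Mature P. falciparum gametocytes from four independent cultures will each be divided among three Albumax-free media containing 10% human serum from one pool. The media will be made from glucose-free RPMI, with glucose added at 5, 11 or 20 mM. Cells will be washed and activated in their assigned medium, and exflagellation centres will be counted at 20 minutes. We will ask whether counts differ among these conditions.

Serum glucose matters when an arm must be nearly glucose-free. Such designs call for about 0.1% serum, since 10% masks the requirement and complete removal makes exflagellation inconsistent.

Here the lowest addition is 5 mM, far above saturation near 0.3 mM. Serum contributes roughly 0.5 mM equally to all arms, and there is no deprived condition for it to rescue. We will therefore retain the standard 10% serum. Counts will be compared with culture as a blocking factor, and differences will be reported with confidence intervals.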